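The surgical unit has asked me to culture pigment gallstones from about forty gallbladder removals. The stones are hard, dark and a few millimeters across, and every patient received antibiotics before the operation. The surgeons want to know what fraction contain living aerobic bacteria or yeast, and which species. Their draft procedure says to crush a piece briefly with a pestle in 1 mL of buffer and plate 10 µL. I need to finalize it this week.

The crushing step deserves most of my attention. I will plate only 1% of the suspension, so one colony stands for 100 CFU/mL. After antibiotics, a colonized stone may offer only a few colonies. If the survivors stay inside coarse grit, I will record that stone as negative. With kidney stones, brief hand grinding can miss something like a quarter of the positives, and one short burst of bead beating seems to free more cells than it kills. I will start there.

1. I will weigh each fragment and put it in a reinforced tube with metal beads and 1 mL of sterile 30% glycerol in phosphate-buffered saline. Each batch gets a blank tube without stone.
2. I will beat once for 15 seconds at about 8,000 rpm, having first used spare pieces to find the shortest run that makes a slurry on our machine.
3. I will plate 10 µL each on blood and MacConkey agar and incubate at 37°C in 5% carbon dioxide for 48–72 hours.
4. I will identify even single colonies and multiply counts by 100 to get CFU/mL.
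5. I will check sparse isolates against the blanks and any bile cultures. A match with the patient's bile supports real recovery, while an unmatched environmental species suggests contamination.

The evidence is thin even for kidney stones, and gallstones may behave differently. I will therefore split the larger stones into portions of equal mass and randomize them to beating or the pestle, using equal buffer volumes. If b of n stones grow only after beating and c only after grinding, the gain is (b − c)/n. I will apply the exact McNemar test and check whether the heavier portion explains the disagreements.

My report must also say that these conditions miss anaerobes and some fastidious organisms.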